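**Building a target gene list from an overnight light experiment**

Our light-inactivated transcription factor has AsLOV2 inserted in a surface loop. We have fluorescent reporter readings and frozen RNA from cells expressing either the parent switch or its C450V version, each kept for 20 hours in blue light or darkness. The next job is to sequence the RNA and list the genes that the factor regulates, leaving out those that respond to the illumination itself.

Most people would first discard every gene that responds to light in C450V cells. That can remove real targets, because C450V may still switch about 20-fold overnight when its parent switches over a hundredfold.

1. Check the reporter readings before sequencing. Calculate (dark − background)/(light − background), using plain cells as background. A ratio well above one makes C450V unsuitable as a filter.
2. Make Q513L (full-length phototropin numbering). It disrupts the relay from flavin to the Jα helix and can abolish the response. C450A blocks the same step as C450V, so it is no safer a bet.
3. Run Q513L, the parent and the factor lacking AsLOV2 in darkness and under your 20-hour exposure. Evidence is limited and differs between labs, so your fusion needs this check.
4. Require a Q513L ratio near one and output resembling the dark parent's, since dead protein also ignores light.
5. Collect matched RNA, and keep genes whose light response is significantly greater in the parent than in the validated control. This separates switching from illumination effects.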